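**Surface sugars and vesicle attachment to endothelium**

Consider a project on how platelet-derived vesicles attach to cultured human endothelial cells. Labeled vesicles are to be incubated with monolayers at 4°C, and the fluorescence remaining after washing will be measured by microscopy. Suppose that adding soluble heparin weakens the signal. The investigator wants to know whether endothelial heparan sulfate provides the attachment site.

Competition alone cannot settle this question, because a soluble mimic may block binding even when its surface relative is not the receptor. Uninfected Hs27 fibroblasts illustrate the distinction. Their vesicle preparations bind heparin, which partly inhibits attachment to Hs27 cells at 4°C. Nevertheless, enzymatic removal of heparan sulfate from either cells or vesicles raises attachment to about 2 to 2.5 times its control level.

Outcomes vary among laboratories, and the increase is not established for endothelium, so the direction must be measured. Treat monolayers with heparinase, prepare mock-treated partners, and confirm the loss of heparan sulfate by immunostaining. Apply equal vesicle doses at 4°C, then wash, fix and image in paired repeats.

The detector setting deserves particular care. Placing the control near the upper limit assumes that signal can only decline, and any increase is then compressed by saturation. Use one setting that keeps the brightest condition on scale and admits a several-fold change in either direction, then assign the role of heparan sulfate from the response to digestion.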